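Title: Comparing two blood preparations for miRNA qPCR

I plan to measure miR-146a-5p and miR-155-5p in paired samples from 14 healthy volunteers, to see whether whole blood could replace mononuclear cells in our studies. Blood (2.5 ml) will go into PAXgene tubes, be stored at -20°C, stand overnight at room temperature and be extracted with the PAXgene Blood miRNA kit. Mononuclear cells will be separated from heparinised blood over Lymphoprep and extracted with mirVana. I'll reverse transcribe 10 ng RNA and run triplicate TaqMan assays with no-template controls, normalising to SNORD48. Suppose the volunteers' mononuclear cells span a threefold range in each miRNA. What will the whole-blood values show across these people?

A PAXgene tube lyses everything in the blood, so its RNA comes from red cells, reticulocytes, platelets and granulocytes as well as mononuclear cells. Lymphoprep removes nearly all the red cells and most granulocytes. Red cells outnumber white cells by roughly a thousand to one and supply most whole-blood miRNA. They are not especially rich in your two targets, but at those numbers even a little per cell can contribute, and platelets carry appreciable miR-146a.

The normaliser changes meaning too. SNORD48 is nucleolar, so it comes essentially from nucleated cells, more than half of which are usually neutrophils. Your whole-blood value is therefore miRNA from all blood components divided by a reference from white cells alone. It will shift with each person's platelet, red cell and differential counts. The neutrophil-to-lymphocyte ratio alone varies roughly threefold among healthy people, comparable to the range you hope to track.

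Both miRNAs should be readily measurable, with tight triplicates, but the whole-blood values will probably follow the mononuclear values only weakly and rank the volunteers differently. miR-155 may track better because it is enriched in lymphocytes, though 14 pairs will give an imprecise correlation. The different extraction kits may add an offset, but correcting that will not remove the variation between people.

Take a full blood count with each draw and assess agreement with Bland-Altman plots. Unless agreement proves unexpectedly close, keep using mononuclear cells.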